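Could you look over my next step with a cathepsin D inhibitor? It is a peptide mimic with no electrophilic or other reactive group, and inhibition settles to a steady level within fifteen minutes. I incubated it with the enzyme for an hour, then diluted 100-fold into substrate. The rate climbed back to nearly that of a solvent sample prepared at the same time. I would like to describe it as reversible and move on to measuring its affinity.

Go ahead. Recovery after an hour can mislead when a mild electrophile, such as an unsaturated ester, binds quickly and then takes hours to attach permanently. Such compounds need a second, much longer preincubation. Yours has no group that could form that bond, so an overnight comparison is unnecessary.

Your incubation covered the approach to equilibrium, and your control was the same age. Divide the final recovered rate by the control rate, and report reversible inhibition along with the one-hour preincubation and dilution factor. Then measure affinity from steady-state rates.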